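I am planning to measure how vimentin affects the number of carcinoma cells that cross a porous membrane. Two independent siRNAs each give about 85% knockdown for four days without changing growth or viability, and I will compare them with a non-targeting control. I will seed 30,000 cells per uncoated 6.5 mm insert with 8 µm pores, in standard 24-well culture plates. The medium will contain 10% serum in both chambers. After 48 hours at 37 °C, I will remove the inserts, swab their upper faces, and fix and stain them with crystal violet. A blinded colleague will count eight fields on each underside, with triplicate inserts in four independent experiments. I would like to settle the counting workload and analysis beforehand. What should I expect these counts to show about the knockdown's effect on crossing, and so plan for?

Unequal growth or death could easily distort a 48-hour count, but you have excluded both, and four days of knockdown covers the assay if you seed promptly. Two siRNAs guard against off-target effects. With serum on both sides there is no imposed gradient, so you will be measuring undirected crossing, which suits your question.

The direction is less obvious than vimentin's association with invasion suggests. Vimentin supports polarity and persistent movement, so losing it could reduce crossing. It also stiffens the cell around the nucleus, so losing it could ease passage through a constriction. At 8 µm the squeeze is moderate for most carcinoma cells, and I lean towards reduced motility mattering more.

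Will the cells that cross still be there to count? Your membrane starts uncoated, but serum deposits vitronectin and other adhesive proteins on both faces, so attachment should generally be adequate. The same proteins coat the culture-treated floor of the well. Over two days, cells that loosen their grip, particularly while rounding up to divide, can drop from the underside and settle there. Removing the insert leaves them out of your count.

That loss would matter little if it were equal across groups, but vimentin also influences adhesion and spreading. Suppose 3,000 cells cross in each group, with a tenth of the controls and four tenths of the knockdown cells falling off. You would find 2,700 against 1,800 and report a one-third reduction in crossing where there was none. Both siRNAs would agree, and blinding would not help. Shedding may prove slight in your line, but the undersides cannot tell you.

I would tentatively expect lower underside counts, without yet reading them as fewer crossings. Plan for 288 fields across 36 inserts, and also count the cells in the 36 lower wells, both attached and floating. Scale the fields to the whole membrane, add the lower-well counts, and compare those totals with a two-sided analysis that treats the four experiments as the replicates.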